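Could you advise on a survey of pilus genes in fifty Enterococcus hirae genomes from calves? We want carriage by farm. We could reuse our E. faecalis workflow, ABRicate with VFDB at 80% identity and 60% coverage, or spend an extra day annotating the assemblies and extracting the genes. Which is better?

Reusing the workflow means carrying a recognition rule over to a relative, where the target may survive without the features being recognised. An antibody can similarly miss a protein whose sugars have been clipped off, possibly because clipping alters the site it grips. Your references are the antibody here, and divergent pilus genes could leave whole farms looking negative.

I can only suspect that in E. hirae. But the same screen can miss all *ail* carriers in Yersinia enterocolitica, probably through reference divergence, despite finding other genes and Y. pseudotuberculosis *ail*. Annotation recovers them, so spend the day. Use Bakta, align candidates to E. hirae references, and require a known E. hirae carrier to test positive before you report any absence.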